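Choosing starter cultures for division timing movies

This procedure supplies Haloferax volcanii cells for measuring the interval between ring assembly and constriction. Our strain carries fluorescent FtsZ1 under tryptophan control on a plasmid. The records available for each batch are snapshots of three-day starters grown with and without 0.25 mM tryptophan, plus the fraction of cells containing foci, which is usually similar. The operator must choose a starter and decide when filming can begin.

1. Choose the tryptophan-free starter and regrow it for 12 to 18 hours in fresh medium. Its multiple faint spots reflect stationary-phase leak and normally clear in about 12 hours. Even mild continuous induction can leave single, persistent foci, probably aggregates, which makes those cells a poor basis for normal division timing.
2. Confirm that the strain carries trpA, because the supplement an auxotroph requires would itself induce expression.
3. Compare focus number, size and background-corrected brightness at fixed, unsaturated settings. Matching fractions do not make starters equivalent, as induced foci can be around ten times brighter.
4. Induce parallel cultures at dilution, testing levels between 0 and 0.25 mM. Take the lowest that gives trackable rings, since faint rings can remain even without inducer.
5. Inspect at 0, 6, 12 and 18 hours, scoring midcell rings separately so that normal structures do not inflate the focus count.
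6. Film once rings have replaced the spots. If bright foci remain, reduce or shorten induction. Verify each batch, because these timings have limited support and aggregation is only inferred.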